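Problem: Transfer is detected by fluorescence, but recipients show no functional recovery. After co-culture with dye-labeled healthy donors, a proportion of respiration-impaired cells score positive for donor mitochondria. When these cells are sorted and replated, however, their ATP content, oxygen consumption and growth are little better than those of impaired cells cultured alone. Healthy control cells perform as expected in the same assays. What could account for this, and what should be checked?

The likeliest explanation is that many positive cells acquired dye without mitochondria, since mitochondrial dyes leak and relabel neighboring cells, especially when donors are stained on the day of mixing. Expose recipients to medium conditioned by stained donors for the full co-culture time, filtered at 0.1 µm, and repeat the co-culture using donors expressing mitochondrial GFP. Staining by the medium, or dye without GFP, indicates leakage, in which case sort on the genetic label. If you stay with MitoTracker, wash extensively, rest the attached donors in dye-free medium for about 24 hours, and wash again at harvest. The time needed may vary with dye and cell type, so repeat the medium control on your sorter.

Alternatively, the material may be real but stuck to the surface or undergoing degradation. Confocal stacks with membrane and lysosomal markers distinguish these. If the mtDNAs differ, measure donor mtDNA by allele-specific qPCR or digital PCR just after sorting and on days 3, 7 and 14, excluding donors and doublets carefully.

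Genuine transfer may also be too small or too recent to help, as a few mitochondria contribute little until their mtDNA expands. Sort bright and dim recipients separately and follow them for two to three weeks, alongside negative recipients and impaired cells put through the same sorter. Measure oligomycin-sensitive respiration per cell, because glycolysis can mask differences in ATP.

Finally, consider the impairment itself. Donor mtDNA can correct an mtDNA defect, but a nuclear defect or lingering inhibitor will disable incoming mitochondria too. For mtDNA defects, selection in galactose or medium lacking uridine and pyruvate, with dialyzed serum, can reveal rare rescued cells. Genotype the colonies to exclude surviving donors.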